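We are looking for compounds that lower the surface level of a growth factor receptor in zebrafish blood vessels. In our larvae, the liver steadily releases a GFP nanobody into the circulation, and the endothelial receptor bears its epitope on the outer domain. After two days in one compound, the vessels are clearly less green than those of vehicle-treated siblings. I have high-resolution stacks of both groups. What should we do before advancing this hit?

First establish what glows in an untreated vessel. Circulating nanobody follows the receptor into endosomes and may stay fluorescent long enough to provide most of the signal. An endocytosis inhibitor could then pass your screen while raising surface receptor.

At steady state, brightness is S(1 + kT), where S is surface fluorescence, k the internalization rate constant and T the lifetime of internal fluorescence. If kT were 3, a complete block that doubled S would halve the brightness.

In vehicle stacks, integrate the light in spots and the diffuse membrane light separately. Identify the spots using Rab7 and AP-2 markers. Next, compare total green and spot density between treatments. If control light is mainly endosomal and both decline, reduced uptake is the leading suspect. If it is mainly on the membrane, surface loss is more plausible.

Also verify that the liver still secretes nanobody, and monitor receptor expression with a cytoplasmic red tag. Evidence for this dimming is narrow and comes from worms, so let cold surface labeling of isolated endothelial cells decide whether the compound advances.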